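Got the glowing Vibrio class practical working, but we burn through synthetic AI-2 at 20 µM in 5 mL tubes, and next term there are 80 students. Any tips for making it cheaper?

Shrink the volume first, then test a lower concentration. Going from 5 mL at 20 µM to 1 mL at 2 µM uses fifty times less AI-2. For 80 students with one treated tube each, that is 0.16 µmol instead of 8 µmol.

1. Use 1 mL in a roomy, loosely capped tube. It should still be visible in a dark room if students let their eyes adjust for five minutes and swirl just before looking, since the light needs oxygen. With a reader or camera, 100 to 200 µL in white plates saves even more.

2. Titrate before term. Try 0, 0.1, 0.3, 1, 3, 10 and 20 µM with the real class medium and timing, then use twice the lowest dose that looks convincingly bright. Harveyi reporters usually respond well below 20 µM.

3. Check the boron. Vibrio detects the borate-bound form of AI-2, so about 0.1 mM boric acid can improve the response in a defined medium. Add it to the controls too.

4. Dispense it yourself. Dose one batch of culture, split it among pairs of students, and keep the stock frozen in single-session aliquots, since shared tubes waste a lot.

5. Make your own if cost still matters. Grow a luxS-positive E. coli such as MG1655 in LB with 0.5% glucose to late exponential phase, then spin, neutralise, filter sterilise and freeze the supernatant. Use it at 10%, testing each batch against synthetic AI-2 because potency varies. DH5α makes no AI-2, so its supernatant is a handy negative control.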